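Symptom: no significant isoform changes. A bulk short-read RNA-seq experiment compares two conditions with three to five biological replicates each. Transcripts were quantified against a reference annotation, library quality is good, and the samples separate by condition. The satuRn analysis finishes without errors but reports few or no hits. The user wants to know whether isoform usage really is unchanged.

Retest with edgeR's `diffSplice` on counts divided by their quantification overdispersion. With so few replicates, satuRn's empirical P-values have little power, so its silence is weak evidence. Expect `diffSplice` to be considerably more sensitive while holding the false discovery rate.

Install edgeR 4.6 and limma 3.64 or later, and avoid the older `diffSpliceDGE`. Load Salmon output containing Gibbs or bootstrap resamples through `catchSalmon`, then calculate `catch$counts / catch$annotation$Overdispersion`. This removes the excess variance from reads matching multiple isoforms. Make a DGEList, filter, normalize and call `glmQLFit`. Pass the fit, gene identifiers and condition coefficient to `diffSplice`, and list hits with `topSplice`.

Do not try to revive satuRn with the divided matrix. It needs raw estimated counts, and division places more false positives among its best hits. The correction does benefit limma and gene-level DEXSeq, whereas DRIMSeq stays too liberal either way.

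The support comes from the developers' simulations, and independent results are mixed. Compare dispersion plots before and after dividing to see whether highly ambiguous transcripts fall back onto the curve.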